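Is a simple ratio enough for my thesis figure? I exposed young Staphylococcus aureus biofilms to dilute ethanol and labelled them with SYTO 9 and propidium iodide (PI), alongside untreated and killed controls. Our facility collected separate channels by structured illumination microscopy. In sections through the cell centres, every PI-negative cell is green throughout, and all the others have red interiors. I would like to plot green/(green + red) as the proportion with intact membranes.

These images arise because SYTO 9 enters both intact and damaged cells, while PI enters through damaged membranes and displaces it from nucleic acids. SYTO 9 can also bind near the membrane, where PI leaves it in place. If a damaged cell has apparently lost its nucleic acids, only a green outline remains, and a widefield microscope smears that into a live-looking spot. In such images, provided extracellular PI staining is minor, the green share is only an upper limit on survival and the red share a lower limit on damage. Experience varies across labs, so inspect the green cells whenever you change conditions.

Your images already resolve the interiors, and every cell you call green is filled. There are no hollow cells to move into the damaged group, so your ratio is right.

Calculate green/(green + red) for each independent biofilm and plot the values with their spread. Score any red interior as damaged, even if its edge is green. Keep the axis label as membrane-intact fraction, because a statement about viability would also need colony counts.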